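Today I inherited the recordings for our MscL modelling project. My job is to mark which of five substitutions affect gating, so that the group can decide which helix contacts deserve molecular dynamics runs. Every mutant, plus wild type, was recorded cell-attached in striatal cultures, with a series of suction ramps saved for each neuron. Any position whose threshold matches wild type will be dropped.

A match could mean I scored the wrong sweeps. Early ramps often produce small, stuttering partial responses whose thresholds barely distinguish variants, so I could drop an important contact.

With identities and pressures concealed, I'll pick out the full responses that repetition brings: bigger, steadier currents ending sharply at release. I'll compare their onset pressures, averaged per neuron, and tabulate partial responses separately. A mutant lacking full responses stays unresolved. Since this behaviour isn't established across many mutants, I want excised recordings before we abandon any position.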